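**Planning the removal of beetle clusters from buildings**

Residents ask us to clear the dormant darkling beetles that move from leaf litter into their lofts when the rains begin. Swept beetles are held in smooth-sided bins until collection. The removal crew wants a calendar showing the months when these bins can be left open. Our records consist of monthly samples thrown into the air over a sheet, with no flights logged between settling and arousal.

1. Keep the lids on while you reassess flight. Capable fliers may ignore throwing during dormancy, so a calendar based on those zeros could allow escapes.
2. Half submerge an earthen tile in a plastic tray, with its top wet and exposed. Beetles that seek dry shelter can still flee wetness while dormant.
3. Leave water between the tile and every wall, because a beetle that can walk out need not fly.
4. Time some dormant beetles leaving the tile, then fix a cutoff comfortably beyond the slowest. No standard duration exists.
5. Load about 20 beetles, chosen randomly to avoid favoring restless ones. Report takeoffs over the number tested, and log water entries separately, since they are not flights.
6. Retest each month through arousal and beyond, at the same hour and water level, so that months are comparable.
7. Require lids whenever any fly, since takeoff is enough for escape.
8. Treat months without flight as unresolved. This approach has only qualitative backing from one species and misses an unknown share of fliers. Check it with active adults and try another escape stimulus.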